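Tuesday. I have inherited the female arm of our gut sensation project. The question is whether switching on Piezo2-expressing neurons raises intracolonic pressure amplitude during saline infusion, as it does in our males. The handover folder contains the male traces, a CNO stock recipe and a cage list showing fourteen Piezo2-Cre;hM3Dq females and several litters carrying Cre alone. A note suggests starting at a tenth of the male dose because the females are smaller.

I cannot dose those fourteen. Even a hundredth of the male dose borders on causing dyspnea, full doses kill, and intrathecal CNO also impairs breathing. I need the receptor in colonic afferents only. I'll take the Cre-only litters, inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry at four colon wall sites, and allow two months. Then I'll record before and after 2 mg/kg intraperitoneal CNO, watching the first females closely because the evidence is slim. Their brothers will be my positive controls. If males respond and mCherry is verified, flat female traces could be real biology.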